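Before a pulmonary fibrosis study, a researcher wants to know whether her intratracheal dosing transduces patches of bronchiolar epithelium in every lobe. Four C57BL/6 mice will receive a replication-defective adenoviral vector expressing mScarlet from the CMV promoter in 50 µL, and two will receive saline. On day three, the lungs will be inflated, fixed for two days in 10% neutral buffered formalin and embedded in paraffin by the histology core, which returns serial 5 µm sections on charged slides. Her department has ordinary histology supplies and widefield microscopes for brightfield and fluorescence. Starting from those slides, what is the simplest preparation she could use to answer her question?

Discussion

The first thing to settle is whether mScarlet will still fluoresce after paraffin processing. The customary answer is to use an antibody, because dehydration, clearing and hot wax quench fluorescent proteins. That expectation comes largely from GFP and its relatives, however. mScarlet was engineered from coral-type red proteins, a group that can retain useful fluorescence in paraffin, though results differ between labs, reporters and tissues. Two days in formalin will probably cost some brightness, but she only needs to locate positive patches, so considerable loss is tolerable.

Next comes whether there is enough protein to absorb that loss. An adenoviral CMV cassette expresses strongly by day three, mScarlet matures within hours, and immune clearance of transduced cells mostly comes later. A 5 µm section through a transduced bronchiolar cell should therefore contain abundant reporter, fixed in place.

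Background could still obscure it, since formalin-fixed lung has autofluorescent elastin, red cells and macrophages. Elastin is less troublesome in the red channel than in the green, and none of these resembles a run of bright cuboidal cells lining an airway beside dark neighbours. The saline mice show what background looks like. Nor does recognizing bronchioles require a stain, because green autofluorescence outlines them adequately. Eosin would actually interfere by adding its own fluorescence.

She should therefore dewax in xylene, rehydrate through graded ethanol to PBS, coverslip in buffered glycerol or another aqueous mountant, and view the native fluorescence with a TRITC or Texas Red filter set, scoring each lobe at the same exposure as the saline sections. No retrieval or antibody is needed for this. I think it is likely to work, although the surviving brightness will depend on the core's processing. The remaining risk is mistaking weak signal for failed delivery, so she should keep adjacent sections for anti-RFP staining, to be used only if a lobe appears negative.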